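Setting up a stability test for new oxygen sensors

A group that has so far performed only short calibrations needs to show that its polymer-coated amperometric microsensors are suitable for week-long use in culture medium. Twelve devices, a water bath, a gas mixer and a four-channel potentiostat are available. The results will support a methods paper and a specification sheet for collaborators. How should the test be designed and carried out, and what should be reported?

Run a full seven-day test in the intended medium, designed to separate ageing caused by immersion from drift caused by measurement.

1. Set acceptance criteria first, for example sensitivity change within 10% and error within 5% of air saturation using only the initial calibration.

2. Randomise the devices into three groups of four. Operate one at the intended schedule, one at a tenth of that rate, and leave one soaking unpowered between initial and final calibrations. Without a multiplexer, use two successive weeks, each with two devices from every group, swapping leads briefly for the controls.

3. Hydrate overnight, photograph the coatings and choose a potential on the oxygen plateau. Calibrate at 37 °C at 0, 2, 5, 10 and 19% oxygen, keeping 5% CO2 throughout for bicarbonate medium. Measure response time by transfer between equilibrated vessels.

4. Use sterile, covered vessels with complete medium, including serum, and humidified gas. Keep stirring and positions fixed, log temperature and change medium as users would. Verify oxygen independently if possible, because contamination can mimic downward drift.

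5. Check zero and span daily on the operating devices, without adjusting their calibration. Save raw currents and count these checks towards total measurement exposure.

6. On day seven, repeat the calibration, response test and microscopy, and compare each reference with a fresh one. Drift in every group implicates fouling, coating or reference ageing. Drift that grows with use calls for shorter or less frequent measurements, followed by a confirmation week. If the sensors are platinum under thick pHEMA hydrogel, also check the intended schedule in protein-free buffer, because frequent pulsing can raise the current while fouling lowers it, giving a misleadingly flat trace.

The paper should show every device's uncorrected trace, with sensitivity, zero current, linearity, noise, detection limit and response time before and after. Report fabrication batches, the full waveform, the resting state and all failures, treating the device as the replicate.

The specification sheet should give conditioning, sterilisation, storage, range, typical and worst observed drift, and recalibration interval. State the measurement schedule beside every stability figure, since a week of hourly readings doesn't establish a week of continuous use. With four devices per condition, label the limits provisional.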